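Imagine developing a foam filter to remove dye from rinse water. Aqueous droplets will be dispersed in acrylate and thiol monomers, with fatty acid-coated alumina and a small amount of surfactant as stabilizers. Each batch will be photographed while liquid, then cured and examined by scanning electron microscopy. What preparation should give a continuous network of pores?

The usual approach puts both stabilizers in the oil at once, which assumes they cooperate however they are introduced. With coated hydroxyapatite in such monomers, preliminary observations are that premixing gives no stable emulsion.

Consider how the micrograph arises. Each pore records a droplet that lasted until curing, and each window records an opening in the film between droplets. You need both. Withholding surfactant until all the water is in preserves the droplets but, again on preliminary evidence, leaves the walls closed. The remaining choice is to add it partway. Added just before the final water portion, it gives stability and connected pores, for reasons not yet established.

Laboratories report differing results, and transfer to alumina is unproven, so begin with the hydroxyapatite recipe as a reference.

1. Blend 90 mol% neopentyl glycol diacrylate with 10 mol% 1,4-butanedithiol. Make two lots, one with 1 wt% benzoyl peroxide and one with 1 wt% trimethylaniline.
2. In each, disperse 8.5 wt% sieved, myristic acid-coated hydroxyapatite (mean 53 nm, coverage 17–38 µmol/m²).
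3. For each, measure 1% w/v aqueous calcium chloride to make 68.5% of the volume, and split it into three portions.
4. Shake in two portions separately, in 25-second bursts.
5. Add 2.5 wt% polyglycerol polyricinoleate, diluted with an equal mass of the thiol, and shake in the third.
6. Combine the emulsions through a static mixer and cure overnight at 37 °C.

Expect modest interconnection. Loading matters too, as 5% particles gives more open foam and 12% gives closed pores.

Next, make small alumina batches with surfactant added first, partway and last, holding dose, dilution and mixing constant. Note any separation and image fracture faces. If none is stable, revisit the coating and mixer. If every stable batch cures closed, try fewer particles or more surfactant. Otherwise, build the filter using the simplest order that produces stable, open foam.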